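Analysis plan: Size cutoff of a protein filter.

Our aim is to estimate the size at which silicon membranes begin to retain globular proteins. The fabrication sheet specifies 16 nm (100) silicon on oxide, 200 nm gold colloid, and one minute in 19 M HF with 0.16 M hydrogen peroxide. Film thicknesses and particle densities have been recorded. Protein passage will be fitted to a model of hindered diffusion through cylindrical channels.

On ultrathin silicon over oxide, this much peroxide drives large gold particles sideways despite excess HF, carving slits under 10 nm wide and up to micrometers long. That would invalidate our cylinder model.

We will therefore reduce peroxide to 20 mM and retain 19 M HF, using fresh water, 49% HF and 30% H2O2 (160:320:1 by volume) under full precautions against fatal skin exposure. Because the supporting evidence is qualitative, fitting will wait until wide SEM fields show no slits and oxide undercuts look circular. Otherwise, we will halve the peroxide and refabricate.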